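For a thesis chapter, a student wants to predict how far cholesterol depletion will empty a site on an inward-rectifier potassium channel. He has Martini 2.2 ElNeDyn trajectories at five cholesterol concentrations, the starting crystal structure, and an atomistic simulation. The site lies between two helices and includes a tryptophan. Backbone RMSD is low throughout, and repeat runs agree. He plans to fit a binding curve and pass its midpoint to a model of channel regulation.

The usual approach fits the occupancies directly, but it assumes that a stable backbone guarantees an intact site. ElNeDyn leaves side chains free to rotate.

**How could a smooth curve give the wrong midpoint?**

The tryptophan could swing from the core into the lipid at every concentration. The curve would then describe a reshaped site, with either stronger or weaker binding.

**What should he examine before fitting?**

He should follow x, the distance from each bulky lining residue's outermost bead to a core backbone bead, against the mapped crystal value x₀. Persistent exposure is suspect when both crystal and atomistic run show an inward residue. He should then calculate occupancy separately for inward and outward frames.

**When and how should he rerun?**

He should rerun if an artificial flip alters occupancy or leaves too few inward frames to tell. Starting inward, he applies ½k(x − x₀)² to that residue through equilibration and production at every concentration. He begins with k ≈ RT/σ², using the atomistic standard deviation σ, and verifies the orientation before refitting.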